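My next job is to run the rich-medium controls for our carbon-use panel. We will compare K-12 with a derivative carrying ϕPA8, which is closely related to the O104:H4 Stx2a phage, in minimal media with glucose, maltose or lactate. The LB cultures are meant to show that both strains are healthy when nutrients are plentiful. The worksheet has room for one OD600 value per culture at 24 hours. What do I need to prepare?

I need more than that one box. Some K-12 lysogens with phages of this group grow just as fast as the parent in LB, then lose turbidity soon after entering stationary phase. Without any added inducer, they finish at something like 10–30% of the parent's reading. An endpoint could make me think ours cannot use even rich broth, while a doubling time would show nothing wrong.

First, I will book the reader in our containment room for complete 24-hour curves, with three cultures of each strain per medium. I must keep some exponential starter as well as each final culture, or I will have no qPCR baseline.

Next comes the main decision. If the lysogen drops clearly from its maximum and the parent does not, I cannot enter its final OD as growth. If both hold equally well, that condition has no crash.

Then I will boil 50 μL of each sample for 10 minutes and measure stx2a against gapA, choosing a different phage target if our stock is toxin-deleted. For each sample, ΔCt is the phage Ct minus the gapA Ct. Raising 2 to the power of starter ΔCt minus final ΔCt gives the change in phage copies per chromosome. That estimate is coarse, and it cannot tell me how much induction it takes to reduce yield.

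A drop together with a thousands-fold rise goes into my report as a crash with lysis by the phage as its likely cause. A drop with hardly any rise sends me to the microscope and to viable counts, looking for clumps or some other death.

I must not carry the LB verdict over to the panel. A lysogen of this kind can crash in LB yet also yield poorly in minimal media, where its ratio stays level on glucose and rises only tens-fold on several other sources, out of step with the defect. That probably reflects a separate metabolic burden, and I need to see whether ours behaves alike.

I will give every medium its own curve and ratio, and send low yields for metabolic follow-up when there is no crash and the ratio is flat or does not follow the deficit.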